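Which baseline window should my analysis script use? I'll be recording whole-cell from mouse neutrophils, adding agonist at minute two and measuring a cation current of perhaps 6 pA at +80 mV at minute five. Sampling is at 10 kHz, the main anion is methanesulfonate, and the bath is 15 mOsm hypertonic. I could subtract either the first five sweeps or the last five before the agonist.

Either subtraction assumes that the background you have suppressed stays at zero. Suppressed processes commonly run on at a reduced level, and a sensitive readout makes that level important. Yeast geneticists see this when a potent enzyme inhibits growth even on the sugar that represses its gene, probably because a few molecules still get made.

In your cells, the process is the so-called swelling-activated anion current. It develops over minutes of dialysis even in a mildly hypertonic bath. Replacing chloride doesn't dispose of it: an anion as large as gluconate has roughly 16% of chloride's permeability, and you can't assume that methanesulfonate does better. Since it keeps growing after both proposed windows, either one could give you an outward "response" with no agonist at all.

Change the recording conditions before writing the script. Put 100 µM NPPB in the bath from before break-in, and keep pipette ionic strength around 150 mM. Check that NPPB leaves your response intact using amphotericin perforated patch, which could also serve for the whole experiment. Then run vehicle-only cells out to minute five. If they stay flat, subtract the last five sweeps before the agonist.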